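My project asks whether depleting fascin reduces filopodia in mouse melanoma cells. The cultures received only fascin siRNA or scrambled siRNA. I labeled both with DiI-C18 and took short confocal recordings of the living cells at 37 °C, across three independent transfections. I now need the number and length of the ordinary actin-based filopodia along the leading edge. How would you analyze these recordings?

Most people would trace the shared DiI channel, and that is appropriate here. The dye becomes suspect when an overexpressed membrane protein creates very thin, actin-poor tubules that it fills badly, leaving one group selectively undercounted. Your cultures received only siRNA, and you are measuring their native filopodia. Recording live also avoids fixation losses.

Code the filenames, choose frames by a consistent rule, and trace each filopodium from base to tip above a preset minimum length. Summarize counts and lengths per cell, then compare treatments across the independent transfections.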